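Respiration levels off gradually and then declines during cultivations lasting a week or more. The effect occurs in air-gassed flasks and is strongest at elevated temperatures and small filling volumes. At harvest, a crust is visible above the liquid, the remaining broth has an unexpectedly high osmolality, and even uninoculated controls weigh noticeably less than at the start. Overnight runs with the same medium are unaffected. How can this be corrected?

The flasks are losing water by evaporation, so humidify the inlet air and replace any remaining loss. The lighter uninoculated controls are the deciding evidence. Dry gas removes water at a fairly constant rate, which is negligible overnight but concentrates a small volume enough over a week to inhibit respiration.

Make these changes in order:

- Pass the air through a wash bottle of sterile water with a frit, held at cultivation temperature inside the incubator. A bottle at room temperature will not saturate the air for a warmer flask. Add a droplet trap and keep downstream tubing and filters warm, because wet filters block.
- Reduce the gas flow as far as oxygen supply and the measurement allow. At 37 °C, 10 mL/min of dry air can remove about 0.6 mL per day, or over 40% of a 10 mL filling in a week.
- Increase the filling volume, for example from 10 to 20 or 25 mL in a 250 mL flask, provided the lower oxygen transfer capacity still covers peak demand.
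- Weigh the flasks every day or two and restore the lost mass with sterile water, allowing for samples. Topping up with medium would add more solutes.

For parallel flasks with breathable plugs, humidify the incubator to about 80%. Lowering the temperature also helps, but changes the biology, so keep it as a last resort.

To verify the correction, run humidified and dry flasks side by side, each with an uninoculated control. Aim for less than about 5% water loss and nearly constant osmolality in the humidified control. Weighing after 48 hours will show whether you are on track. If respiration still declines at constant mass, check residual substrate and pH, then feed or buffer accordingly.

Concentrations from earlier runs can be approximately corrected by multiplying by final volume over initial volume. Treat their late phases cautiously, however, since this accounts for neither osmotic stress nor material lost to the crust.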